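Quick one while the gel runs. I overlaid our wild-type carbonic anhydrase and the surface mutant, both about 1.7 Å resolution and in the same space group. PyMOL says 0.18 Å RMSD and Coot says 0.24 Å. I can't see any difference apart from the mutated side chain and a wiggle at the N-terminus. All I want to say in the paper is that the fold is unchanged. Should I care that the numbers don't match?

No, both numbers say that the fold is unchanged, and both are about what you'd expect from two independent structures of the same protein at 1.7 Å. PyMOL's align rejects outliers by default, probably including your N-terminal wiggle, so it often reports a lower value. The programs may also be using different atoms.

For the paper, quote one value with the program and atom count. Coot's SSM superposition uses Cα atoms, so if that's what you ran, you could write, "The mutation leaves the overall fold unchanged (RMSD 0.24 Å over N Cα atoms, SSM superposition in Coot)," taking N from its output.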